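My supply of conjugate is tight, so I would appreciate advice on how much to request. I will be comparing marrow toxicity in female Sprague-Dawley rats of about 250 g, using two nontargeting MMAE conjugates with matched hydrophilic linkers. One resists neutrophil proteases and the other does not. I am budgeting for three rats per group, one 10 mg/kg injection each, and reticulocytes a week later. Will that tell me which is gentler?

Most people would begin with that single injection, but it can leave both groups looking like controls. It takes repeated dosing to bring out the much heavier depletion caused by the sensitive linker. Spend your material on four doses, since three rats per group can reveal a large effect.

At 2.5 mg per injection, three rats dosed four times need 30 mg of each conjugate. Add an allowance for growth, handling losses and bench checks. Those checks should confirm about four drugs per antibody, different cleavage by elastase or proteinase 3, and similar nonspecific binding in plasma.

Give the conjugates, and vehicle to a third group, intravenously on days 1, 8, 15 and 22. Verify comparable antibody exposure and measure free MMAE. Get neutrophil and reticulocyte counts just before the second injection and again on days 23 and 29. Finish on day 29 by grading myeloid and erythroid cellularity in sternum and femur.

Request roughly 50 mg of each, and rank them on the final week's counts and histology.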